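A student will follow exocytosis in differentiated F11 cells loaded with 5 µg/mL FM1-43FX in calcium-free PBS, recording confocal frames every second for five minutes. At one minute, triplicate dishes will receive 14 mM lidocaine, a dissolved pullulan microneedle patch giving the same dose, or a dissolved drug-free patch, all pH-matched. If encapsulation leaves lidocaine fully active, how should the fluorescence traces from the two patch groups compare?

FM1-43FX is bright in membranes and almost dark in water. When loaded vesicles fuse with the cell surface, dye escapes, so exocytosis appears as falling fluorescence. Although lidocaine is best known for blocking sodium channels, millimolar concentrations can mobilise internal calcium stores, allowing release in calcium-free buffer. Pullulan is a neutral, soluble polysaccharide that should do little itself.

Three hundred frames could bleach some dye, but all groups receive the same illumination, and the first minute shows each dish's fading rate. Bleaching would give a gradual decline from the start in both patch groups, so it cannot explain an extra fall that begins only when drug is added.

The two traces, normalised to baseline, should therefore overlap for the first minute and then separate. The drug-free patch should stay nearly flat or continue its slow drift. The lidocaine patch should fall faster and further, matching free 14 mM lidocaine within replicate variation. Because the patch is already dissolved, there should be no release delay.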